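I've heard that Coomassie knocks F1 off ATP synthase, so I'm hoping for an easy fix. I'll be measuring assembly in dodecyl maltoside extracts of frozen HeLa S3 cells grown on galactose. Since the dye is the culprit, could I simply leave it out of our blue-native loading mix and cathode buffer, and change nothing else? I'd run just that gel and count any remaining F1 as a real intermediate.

I wouldn't take that shortcut. Extracts of this kind can show free F1 on blue-native gels, and Coomassie is the probable cause, but that hasn't been established. Mouse liver mitochondria give active holoenzyme without detectable F1 on dye-free clear-native gels, yet the material, loading mix and cathode buffer differ there as well. It doesn't follow that dropping the dye alone will work for you.

Coomassie also supplies charge that helps membrane complexes migrate. High-resolution clear-native PAGE uses detergents in the cathode buffer for that job, and your modified gel would have neither. With only one gel, you would also have no way to see whether the method changed the band.

Do this instead.

1. Split an extract that shows free F1, and keep half for your unmodified blue-native protocol.
2. Give the other half the complete high-resolution clear-native treatment. Mix in one-tenth volume each of 50% glycerol and 0.1% Ponceau S, keep Coomassie out, and make up a proper clear-native cathode buffer with mixed anionic and neutral detergents.
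3. Run the two together, with equal protein loads of 5–10 µg, on 3–12% gradient gels topped with 3% stacking gels.
4. Transfer both and probe for ATP5A, which is present in free F1 and in the holoenzyme. An Fo probe won't detect free F1.
5. Work out F1 relative to holoenzyme on each blot.

A similar share both ways points to your cells or to freezing and extraction, so surviving F1 isn't automatically an intermediate. A smaller share on clear-native points to a blue-native artefact without naming the ingredient. If that is what you see, try the complete clear-native method for your galactose cultures, and leave any simplification until it is working.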